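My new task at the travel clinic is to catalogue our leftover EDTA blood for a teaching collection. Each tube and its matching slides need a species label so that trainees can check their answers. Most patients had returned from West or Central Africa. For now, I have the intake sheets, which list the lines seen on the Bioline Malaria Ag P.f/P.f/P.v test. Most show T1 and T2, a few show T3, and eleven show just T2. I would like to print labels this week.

I should label those eleven "malaria positive, species unresolved" and keep them out of the falciparum box. Even "probable falciparum" would be unjustified. T2 is sold as detecting falciparum pLDH, yet a solitary T2 seems to be what malariae and ovale usually produce, and these travellers could have caught either. I could end up teaching people to call ovale falciparum.

Would a heavy band settle it? No, because a modest malariae infection can give a darker line than a dense falciparum one.

The eleven therefore need expert microscopy or PCR covering falciparum, vivax, malariae and ovale before they get a species name. If any proves to be ovale, I must tell the treating doctor, since that patient may have missed relapse prevention. Tubes with T1 can be listed as falciparum and those with only T3 as vivax, bearing in mind that a second species could be present.

Support for this cross-reaction is limited, and other labs have had mixed findings. Keeping confirmed species beside band pattern in the catalogue will show whether it holds for our kits.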